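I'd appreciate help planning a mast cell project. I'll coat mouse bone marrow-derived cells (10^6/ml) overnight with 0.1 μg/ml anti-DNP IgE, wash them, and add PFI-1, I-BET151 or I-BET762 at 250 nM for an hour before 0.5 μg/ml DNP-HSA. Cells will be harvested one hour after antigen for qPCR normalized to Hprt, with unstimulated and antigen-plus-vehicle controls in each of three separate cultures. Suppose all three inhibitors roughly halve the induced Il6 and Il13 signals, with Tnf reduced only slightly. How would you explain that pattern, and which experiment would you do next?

PFI-1, I-BET151 and I-BET762 all compete with acetylated lysines for the bromodomains of BET proteins. These proteins, particularly BRD4, help recruit elongation machinery to activated genes. The three compounds have different scaffolds, so a shared off-target effect is an unlikely explanation for their agreement.

Cell death deserves consideration, since dying cells respond poorly to antigen. However, exposure lasts only two hours at 250 nM, whereas BET inhibitor toxicity generally develops over a day or more. Normalization to Hprt also largely corrects for lost cells. To halve the signal, roughly half the cells would have to become unresponsive while retaining their RNA, and that should reduce Tnf to a similar extent. Toxicity therefore fits poorly.

Weaker signalling through the IgE receptor is another possibility, as cytokines have different activation thresholds. Yet an hour of pretreatment leaves little time to deplete receptors or kinases through transcription, and the IgE is already bound. This is also unlikely to account for a twofold reduction.

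The likeliest explanation is that antigen-induced Il6 and Il13 transcription depends more heavily on BET proteins than Tnf transcription does. Tnf is a rapidly induced gene with an accessible, poised promoter, which may make it more tolerant of partial bromodomain blockade, although one dose and time point cannot establish BET independence. The next experiment should be BRD4 and RNA polymerase II ChIP-qPCR at the regulatory regions and gene bodies of all three genes, using unstimulated, antigen-plus-vehicle and antigen-plus-I-BET151 cells at about 30 and 60 minutes. Intronic qPCR on DNase-treated RNA from parallel samples would measure ongoing transcription. The prediction is that the inhibitor reduces BRD4 recruitment, gene-body polymerase and nascent RNA at Il6 and Il13, while Tnf transcription largely persists.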